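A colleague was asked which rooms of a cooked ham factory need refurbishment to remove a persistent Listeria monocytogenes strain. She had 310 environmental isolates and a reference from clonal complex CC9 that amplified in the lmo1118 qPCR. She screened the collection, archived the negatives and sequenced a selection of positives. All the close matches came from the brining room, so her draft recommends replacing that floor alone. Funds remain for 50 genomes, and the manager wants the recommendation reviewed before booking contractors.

Members of a single CC9 clone can be nearly identical across their genomes while only some carry lmo1118. A room colonised by descendants lacking the gene would look free of the strain on her map, however well the reference amplified. The refurbishment decision therefore depends on identifying the archived negatives.

1. List the complexes previously found in the factory, or use those common in meat plants. Look for marker loss in any older genomes. Her newly sequenced positives cannot reveal it.

2. Run known positive and negative isolates for each assay at comparable DNA concentrations. Set the cycle threshold cutoff just above the early group of true positives. Leave intermediate signals unassigned, since a generous published cutoff could place a real match in the wrong complex.

3. Retain the CC9 positives as candidates.

4. Pass the negatives through the other assays, starting with the most frequent complex. Remove an isolate only when it is clearly assigned. This is the main correction to her work.

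5. Confirm that the remainder are L. monocytogenes and reserve sequencing for them. Include a few removed isolates to test the exclusions.

6. Spend what is left on positives from rooms and dates not yet covered. If unexpected complexes leave too many candidates, sample both groups and mark unsequenced ones as unresolved on the map.

7. Redraw the map using genome-wide distance to the reference, ignoring marker status.

Then estimate the share of CC9 that her screen missed as Uf/(P + Uf), where P is the number of marker positives, U is the number unassigned, and f is the CC9 fraction among sequenced unassigned isolates. Search the missed isolates' reads for lmo1118 to separate deletion from PCR failure, as the region can assemble badly.

Evidence for frequent loss is limited to one clone, so her conclusion may survive. Until these checks are done, she has shown that brining is affected but has not cleared the other rooms.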